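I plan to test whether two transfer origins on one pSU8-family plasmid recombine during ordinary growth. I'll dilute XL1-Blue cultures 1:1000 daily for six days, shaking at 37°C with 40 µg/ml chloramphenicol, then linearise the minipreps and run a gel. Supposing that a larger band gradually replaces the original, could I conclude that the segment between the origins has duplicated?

Best answer: Serial transfer of a troublesome construct is also a competition, and the winner is whatever grows best, whether or not it arose by the process you are studying. A defective self-copying viral RNA can similarly be overrun by wild type, whose activity then gets credited to the mutant. Your daily dilutions provide the contest, and you risk crediting the origins with a change elsewhere.

There is a known alternative in these vectors. With difficult inserts, paired origins included, chloramphenicol can select for host IS10 just upstream of cat, probably through increased resistance. The plasmid gains 1.3 kb, all in the backbone.

Cut insert from backbone using enzymes with no site in IS10. If only the backbone has grown, amplify across the cat promoter and sequence it, looking for IS10 between 9 bp repeats. To make this less likely, run the experiment at about 10 µg/ml from transformation onwards, once you know that this inhibits the bare host.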